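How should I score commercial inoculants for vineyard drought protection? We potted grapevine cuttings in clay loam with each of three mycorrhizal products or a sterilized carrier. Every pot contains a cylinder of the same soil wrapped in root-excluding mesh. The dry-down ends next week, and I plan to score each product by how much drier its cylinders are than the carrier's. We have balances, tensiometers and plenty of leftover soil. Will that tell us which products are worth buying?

Water leaves those cylinders by flowing through soil toward the roots, and possibly along hyphae. The soil route crosses your mesh, where drying loam can lose contact however well you packed it. Control cylinders then stay artificially wet, and a product can score well by bridging an obstacle that vineyards lack. You therefore need to know how fungus-free soil behaves both with and without mesh.

1. Fill replicate 5 cm cores with fungus-free soil at your potting density. Lay mesh horizontally halfway up half of them.
2. Saturate them, fit tensiometers 1.25 cm above and below that level, and allow evaporation from the top. Log potentials and weigh twice a day.
3. At the moistures your pots reach, look for a larger potential difference with mesh at similar flux. Calculate conductivity as K = q/(Δh/Δz − 1), where q is half the evaporated volume per area and time, Δh is lower minus upper matric head in cm, and Δz is 2.5 cm. Flag values extrapolated past sensor range. Retention curves alone can miss the obstacle.
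4. At harvest, sample inside and outside every cylinder, since inoculated pots may be drier throughout.
5. Turn outside moisture into potential with your retention curve. Taking this as the upper reading, look up the lower reading for each core type and turn both back into moisture.
6. Compare every treatment with both predictions, allowing for replicate variation, distance and drying rate.

Carrier cylinders should agree with the mesh prediction. A product that matches the no-mesh prediction may only be bridging, while one that goes drier suggests added benefit.

Mesh can also conceal benefits from changed soil structure. Before rejecting a product, measure retention and conductivity in intact colonized and control cores with mesh removed, comparing at equal water content and at equal potential.

This rests on very few soils and one fungus. If your mesh has no effect across the drying range, omit the correction.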